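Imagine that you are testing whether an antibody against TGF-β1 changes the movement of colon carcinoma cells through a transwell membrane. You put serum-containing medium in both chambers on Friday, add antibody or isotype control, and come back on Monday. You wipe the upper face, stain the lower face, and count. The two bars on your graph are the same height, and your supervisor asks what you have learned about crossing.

So far, you know only how many cells are hanging on. Over a weekend in serum, others can pass through and tumble into the well, and a treatment that weakens anchorage can swell that population without moving your bars.

So put the plate under the microscope too. Find cells per square centimeter on the floor and multiply by its area. Do likewise for the membrane. Add those totals to the live cells floating in the lower medium. That sum is your estimate of crossing, though remember that division and death also change it.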